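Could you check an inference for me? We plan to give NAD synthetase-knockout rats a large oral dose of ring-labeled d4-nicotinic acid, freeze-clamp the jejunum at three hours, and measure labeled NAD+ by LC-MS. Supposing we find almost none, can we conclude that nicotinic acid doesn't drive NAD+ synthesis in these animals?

Most people would worry about NAD+ decaying during collection, but freeze-clamping covers that. My concern is that you recognize an event only by a passenger, and whenever the event can proceed without its passenger, real positives disappear. Bacteria, for instance, can duplicate a useful gene while leaving out the neighboring fluorescent marker meant to reveal extra copies.

Your passenger is the ring. In knockout mice, intestinal NAD+ rises without it, so I suspect you could dismiss a working precursor in rats too.

The probable reason is that BST1 swaps the labeled base of nicotinic acid riboside for endogenous nicotinamide, giving unlabeled nicotinamide riboside, which needs no synthetase to become NAD+. Add vehicle-treated knockouts, and test whether dosing raises unlabeled and total NAD+ per milligram. Matching rises, together with more labeled nicotinic acid riboside and unlabeled nicotinamide riboside, would support synthesis by exchange.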